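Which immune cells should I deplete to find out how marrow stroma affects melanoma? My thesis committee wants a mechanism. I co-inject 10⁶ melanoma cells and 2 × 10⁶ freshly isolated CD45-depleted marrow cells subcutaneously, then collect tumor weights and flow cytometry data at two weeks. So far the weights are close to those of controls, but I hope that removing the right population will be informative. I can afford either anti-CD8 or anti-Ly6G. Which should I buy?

Anti-Ly6G is the better bet, but first try twentyfold less stroma. Depletion can only show what suppression depends on if you have suppression to lose. Fresh stromal cells can work well at one per ten tumor cells, only slightly at one to one, and not detectably at your two to one. Nobody has established why. At your current dose, you could buy the right antibody and learn nothing.

1. Leave the melanoma at 10⁶ cells and keep your isolation method. Using fewer tumor cells with the same stroma would push the ratio even higher.

2. Give about twelve mice each 0, 10⁵, 10⁶, or 2 × 10⁶ stromal cells, treating 10⁵ versus 0 as the main comparison. You could add 3 × 10⁴, as the optimum is unknown. Include 10⁵ CD45-positive cells as a specificity control.

3. Weigh tumors at two weeks and stain for Ly6G-positive cells, which tend to increase when growth is suppressed. Finding few surviving stromal cells is no reason to inject more, because they seem to act early.

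4. Reproduce the best dose in a separate experiment. This dose behavior is known from a single lab and model, and others' results are mixed, so check it before spending your antibody budget.

5. At that dose, run four groups: tumor with isotype antibody, tumor with anti-Ly6G, tumor plus stroma with isotype, and tumor plus stroma with anti-Ly6G. Verify that depletion worked. You need all four because depletion can itself shrink tumors.

6. Within each antibody treatment, divide mean tumor weight with stroma by mean weight without it. A value below 1 with isotype that returns toward 1 with depletion supports a requirement for Ly6G-positive cells. Test this as the stroma-by-antibody interaction on log weights.

Anti-CD8 is a lower priority because the effect can persist without T cells. If no dose suppresses growth, tell your committee exactly which range you covered and hold off on depletion.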